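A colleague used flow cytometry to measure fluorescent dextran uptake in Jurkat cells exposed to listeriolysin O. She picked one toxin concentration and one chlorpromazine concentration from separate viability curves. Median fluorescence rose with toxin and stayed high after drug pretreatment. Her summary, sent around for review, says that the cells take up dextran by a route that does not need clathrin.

A cytometer records a cell's brightness regardless of whether the probe arrived through ordinary endocytosis or through injury. Agents tolerated separately may damage membranes together, so this unchanged median could conceal real inhibition. Evidence for that interaction is limited to another toxin and cell type, so she should test it directly.

She should repeat vehicle, drug, toxin and combination tubes at the present and lower toxin doses, measuring the propidium iodide-positive fraction during uptake, before any live-cell gating. Only doses with stimulated uptake, under about 5% positive cells and no added damage from the drug can inform her about the route.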